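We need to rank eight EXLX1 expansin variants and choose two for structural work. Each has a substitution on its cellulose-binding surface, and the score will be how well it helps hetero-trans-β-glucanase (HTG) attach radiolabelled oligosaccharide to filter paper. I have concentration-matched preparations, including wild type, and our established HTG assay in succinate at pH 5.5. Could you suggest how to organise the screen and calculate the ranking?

A ranking made straight away could mostly reflect noise. At pH 5.5, HTG's optimum, even wild-type EXLX1 may give no detectable boost, leaving functional and inactive variants indistinguishable.

Begin by finding where wild type helps. Assay it against matched buffer at pH 4.5, 5.5, 6.0 and 6.8, in triplicate or better. Confirm those values in enlarged mock reactions and keep incorporation linear throughout. The likeliest outcome is a clear response at 4.5 and a smaller one at 6–6.8, but this expectation rests on sparse work with unpurified proteins.

Next, validate a responsive condition. The boost should grow with expansin dose, withstand excess albumin and be lost on soluble xyloglucan, while expansin without HTG should yield nothing.

Then take the variants through the same pH series, since a substitution could move the response. Subtract inactivated-enzyme blanks and calculate each variant's rate gain and fold change over buffer. Rank by gain within each pH where wild type clearly responds, and inspect the whole profile before calling any variant inactive or choosing your two.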